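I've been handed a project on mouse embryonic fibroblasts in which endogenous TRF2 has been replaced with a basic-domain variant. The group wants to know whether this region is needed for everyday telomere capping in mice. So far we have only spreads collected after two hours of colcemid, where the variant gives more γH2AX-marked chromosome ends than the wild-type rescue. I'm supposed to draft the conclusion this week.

Foci on a spread either arrive from interphase or form during arrest. The second route normally takes about four hours, but a TRF2 substitution can apparently speed it up, so I can't assign these yet. Nor can I assume that mouse alleles behave like human ones.

I'll count telomeric foci in untreated interphase nuclei and compare variant with wild-type rescue, using cells without rescue as my positive control. Extra nuclear foci would make inheritance plausible. Normal nuclei would point to accelerated mitotic deprotection, although I'd need staged cells to exclude a brief late-G2 defect.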